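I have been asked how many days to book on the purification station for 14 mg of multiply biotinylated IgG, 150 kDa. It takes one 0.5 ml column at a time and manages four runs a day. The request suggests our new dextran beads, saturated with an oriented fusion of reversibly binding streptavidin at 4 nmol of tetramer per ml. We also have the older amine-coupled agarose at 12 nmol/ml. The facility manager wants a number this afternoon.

My booking depends on milligrams per run, so I need to settle the resin first. I am tempted to accept the oriented beads as the better product, but they contain a third as many tetramers, and I cannot enlarge the column.

I will estimate mg/ml as density × usable sites × efficiency × kDa ÷ 1,000, allowing two sites for such a large target.

For agarose, I get 12 × 2 × 0.5 × 150 ÷ 1,000 = 1.8.

For dextran, I get 4 × 2 × 0.75 × 150 ÷ 1,000 = 0.9.

Filling 80% of a 0.5 ml bed's capacity allows 0.72 or 0.36 mg per run. That means 20 runs against 39, so I will provisionally book five days with agarose. The suggested beads would need ten.

My efficiencies are only starting guesses for IgG. Before confirming, I will overload one column for 30 minutes, deduct flow-through and wash protein from the input, and check the eluate. If routine runs allow less contact, I will measure that capacity too.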